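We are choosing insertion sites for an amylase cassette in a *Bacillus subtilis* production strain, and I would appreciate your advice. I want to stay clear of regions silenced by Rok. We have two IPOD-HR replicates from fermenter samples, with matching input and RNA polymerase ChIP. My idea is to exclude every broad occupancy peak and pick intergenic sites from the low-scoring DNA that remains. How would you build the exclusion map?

Choosing low scores could put your cassette inside a Rok domain. Rok-bound DNA is underrepresented at the interphase and scores negative. It probably partitions elsewhere during extraction, although that mechanism is unproven. Your map needs valleys as well as peaks.

1. Make 256 bp and 512 bp smoothed z-score tracks. For cautious exclusion, set a loose cutoff at the first track's 75th percentile.
2. Find stretches of at least 1,024 bp whose median on the second track exceeds it. Grow them until the median falls to the cutoff or the signal crosses zero.
3. Reverse every score's sign, derive a fresh cutoff and call a separate set.
4. Verify these valleys in the unsubtracted IPOD-versus-input track. Subtracting polymerase can make a heavily transcribed neighborhood look depleted.
5. Retain domains with little polymerase, agreement between replicates and adequate unique input coverage. Treat poorly mapped repeats as unknown.
6. Inspect established Rok targets to confirm their sign under your protocol.

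Choose sites outside both sets, and regard the negative domains as Rok candidates until binding or deletion data support them.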